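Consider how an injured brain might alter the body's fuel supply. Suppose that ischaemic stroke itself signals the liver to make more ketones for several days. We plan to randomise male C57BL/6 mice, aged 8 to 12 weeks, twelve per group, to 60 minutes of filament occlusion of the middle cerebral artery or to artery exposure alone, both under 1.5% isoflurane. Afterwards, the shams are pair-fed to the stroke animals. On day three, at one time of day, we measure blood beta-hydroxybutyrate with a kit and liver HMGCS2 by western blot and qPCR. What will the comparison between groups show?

I want to know what else in this procedure could make a liver produce ketones. Isoflurane disturbs glucose and fat metabolism, and the incision adds stress, but both groups receive them. Even if the stroke animals spend longer anaesthetised, the drug clears within hours, so I doubt it could explain a difference on day three.

The filament and neck surgery do more than block an artery, since they can impair chewing and leave mice too unwell to eat. Underfeeding raises both beta-hydroxybutyrate and HMGCS2, easily enough to imitate the proposed signal. Pair-feeding addresses this, though, because the shams share the deficit. I would just make sure that crumbs dropped by clumsy mice are not counted as eaten.

Pair-feeding has its own side effect, in that hungry shams may finish their ration quickly and then fast, while stroke mice nibble. That could raise sham ketones before a meal or lower them just after one. To erase the difference, the extra fasting would have to match the stroke signal, or both livers would have to be near maximal output. Both groups will probably be substantially underfed, which limits the contrast in feeding state, and intake is usually beginning to recover by day three in survivors. I expect this to affect the size of the gap more than its direction. Splitting the ration and sampling several hours after food is removed from both groups would keep it small.

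Given the supposition, I expect higher blood beta-hydroxybutyrate in the stroke mice than in the pair-fed shams, most likely with higher liver HMGCS2 mRNA and protein. The shams will probably be somewhat ketotic themselves, so the gap should be smaller than it would be against freely fed mice. That remaining excess supports an effect of stroke beyond reduced food intake.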